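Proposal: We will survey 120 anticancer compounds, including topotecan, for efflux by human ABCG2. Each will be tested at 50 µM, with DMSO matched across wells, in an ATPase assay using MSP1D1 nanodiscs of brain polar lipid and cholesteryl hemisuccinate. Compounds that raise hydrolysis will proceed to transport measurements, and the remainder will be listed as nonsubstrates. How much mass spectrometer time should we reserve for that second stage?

Review: Solvent effects often trouble such surveys, but matching the DMSO takes care of them. The booking depends more on your filter, which uses the sign of a change in fuel consumption to decide whether cargo is carried. A pump that also turns over unloaded reports an average of its unloaded and loaded rates. Real cargo pulls that average down whenever carrying it is slower than idling, and anything that hastens idling makes this more likely.

Here the discs hasten idling, so the filter will reject substrates with comparatively slow cycles. You would reserve too little time and publish transported drugs as nonsubstrates.

Topotecan would be among them. It is transported, and stimulates ABCG2 in liposomes, yet it lowers hydrolysis in these nanodiscs, probably because the protein closes more slowly around it. Estrone-3-sulfate, which is smaller, still raises the disc rate, so a ceiling on activity is not the explanation. Size is not a validated way to sort the other compounds, however.

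Please advance compounds that move the rate in either direction, and leave those with no effect unclassified. Put drug-free, estrone-3-sulfate, topotecan and known inhibitor wells on each plate. Run a pilot plate, count both increases and decreases, and scale the reservation from that total. Allow time to repeat these compounds in proteoliposomes, and assign the word "nonsubstrate" only after measuring transport directly.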